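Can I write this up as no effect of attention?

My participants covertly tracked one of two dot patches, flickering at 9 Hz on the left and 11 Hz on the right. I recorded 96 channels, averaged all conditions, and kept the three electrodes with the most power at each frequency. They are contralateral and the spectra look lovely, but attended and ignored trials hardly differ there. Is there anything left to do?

Writing "no effect" would mistake a result at three electrodes for a result about the whole head. A flicker response can peak contralaterally while its attention effect lies ipsilaterally. Averaging conditions kept your selection from being circular, but it only located the biggest response. How often the two separate is unsettled, so check both hemispheres with a cluster-based permutation test.

Skip the opening 0.5 seconds and Fourier transform detrended segments lasting a whole number of seconds. At all 96 channels, calculate evoked power, |mean(F)|², and phase coherence, |mean(F/|F|)|, from the trials' complex coefficients F. Subtract ignored from attended within each participant, separately by patch and measure.

Add up neighbouring paired t-values that share a sign and pass p < .05. Repeat for at least 1,000 random sign flips of participants' entire maps, retaining each run's largest absolute sum. Compare your absolute cluster sums with the 95th percentile, and correct for the four tests.

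Your tags are in the alpha band, and spontaneous alpha is stronger ipsilateral to the attended side. Make sure any difference peaks narrowly at the tag compared with adjacent bins.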